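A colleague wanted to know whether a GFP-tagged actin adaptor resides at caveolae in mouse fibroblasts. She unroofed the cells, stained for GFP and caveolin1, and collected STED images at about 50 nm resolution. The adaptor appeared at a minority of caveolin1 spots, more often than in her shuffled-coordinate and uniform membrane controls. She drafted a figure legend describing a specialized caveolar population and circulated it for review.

The legend goes beyond the evidence. Caveolae frequently border clathrin coats, and at this resolution a protein on a coat's rim spills onto its neighbor. Shuffling erases that adjacency and a uniform label never reflects it, so a clathrin protein could beat both controls. The percentage cannot decide either, since both explanations can give around 20% overlap.

She should repeat the staining with clathrin heavy chain as a third color on the same membranes. Each caveola should be scored for above-background adaptor signal within about 75 nm of its center, then classed as near or far from clathrin, starting at 100–150 nm from the coat edge. That boundary is unvalidated, so she should try several. She should also score the coats and their rims, and run cavin1 and dynamin2 in parallel as caveolar and clathrin-associated references.

Her claim holds if the adaptor follows caveolae, remains at those far from clathrin, and exceeds both chance and dynamin2. Overlap confined to clathrin's neighbors leaves it unproven and calls for correlative platinum replica electron microscopy.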